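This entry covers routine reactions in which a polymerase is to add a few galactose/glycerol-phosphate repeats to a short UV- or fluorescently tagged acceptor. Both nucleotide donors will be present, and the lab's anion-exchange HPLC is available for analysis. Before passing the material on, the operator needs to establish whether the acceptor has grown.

1. Use PAGE for this decision. With Cps7D products on CarboPac PA100 (NaCl, pH 8), galactose's earlier shift roughly cancels glycerol-phosphate's later shift, hiding several repeats. Reserve HPLC for single transfers and longer polymers.
2. Prepare a no-acceptor reaction, because untagged polymer made from scratch also stains.
3. Mix 10 µl of each sample with 10 µl of 2 M sucrose as a starting load.
4. Run both reactions beside unreacted acceptor on a 25% gel to reveal growth.
5. Stain with Alcian blue/silver, and pass batches showing acceptor-dependent products.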